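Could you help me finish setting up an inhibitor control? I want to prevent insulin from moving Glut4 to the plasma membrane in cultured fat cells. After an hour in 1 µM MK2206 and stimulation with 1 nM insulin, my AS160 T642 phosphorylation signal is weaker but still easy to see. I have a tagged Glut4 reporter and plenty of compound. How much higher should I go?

You may already have enough. That signal can stay substantial when translocation is completely blocked, so erasing it can take needlessly high doses.

Measure surface reporter across 0.01 to 10 µM, with and without insulin. Divide the insulin-induced increase at each dose by the increase in vehicle, and pick the lowest dose within a preset tolerance, such as 5%. Confirm that Akt2-W80A, which resists MK2206, brings the response back at that dose. Not every lab sees this mismatch, so run a parallel blot to check it in your cultures.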